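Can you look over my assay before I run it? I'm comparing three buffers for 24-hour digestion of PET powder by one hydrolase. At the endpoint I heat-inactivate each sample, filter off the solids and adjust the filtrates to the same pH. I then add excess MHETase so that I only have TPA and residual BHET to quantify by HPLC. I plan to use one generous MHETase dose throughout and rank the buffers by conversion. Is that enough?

Yes, go ahead. MHETase dose and timing become a concern during ongoing PET digestion, where the free enzyme can slow breakdown early and relieve inhibition only later. That behavior varies between labs, so check it with a time course if you ever combine the enzymes. Yours enters after inactivation and filtration, when conversion is already settled.

Confirm that the MHET peak disappears, correct for dilution, and calculate the moles of TPA plus BHET per reaction. Multiply by 192.2 g/mol, divide by starting PET mass, and rank the buffers by their replicate means.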